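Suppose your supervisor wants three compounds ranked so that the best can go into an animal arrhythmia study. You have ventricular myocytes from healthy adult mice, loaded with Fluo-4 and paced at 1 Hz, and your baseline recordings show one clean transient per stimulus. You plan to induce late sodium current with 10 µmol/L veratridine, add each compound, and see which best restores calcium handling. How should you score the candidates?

Your ranking depends first on that veratridine dose. Start near 20 nmol/L, where you can expect transients between stimuli within minutes. Micromolar doses belong to voltage clamp, where the amplifier holds voltage and the pipette controls sodium. Your cells gain sodium with every beat, and sodium/calcium exchange turns that into calcium loading. At 10 µmol/L, expect irreversible hypercontracture, which would make all three compounds look useless.

The evidence for the starting dose is thin, so pilot it. Go down if cells begin to hypercontract, and up slightly if they stay regular, until extra events persist in cells that survive the whole protocol.

Now take each cell through baseline, veratridine, veratridine plus compound, and veratridine again. Allow more than two minutes per treatment, and count unpaced peaks throughout the last 50 seconds. Your score is 1 − (mean count with compound)/(mean count with veratridine alone). Trust it only if events return when the compound leaves, and test each compound alone on normal beats. Claiming selective late current block will take separate current and exchanger measurements.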